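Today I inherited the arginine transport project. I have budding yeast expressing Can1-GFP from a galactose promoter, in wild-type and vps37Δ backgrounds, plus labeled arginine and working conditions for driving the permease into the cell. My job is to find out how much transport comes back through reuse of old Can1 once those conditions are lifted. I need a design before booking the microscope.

My reflex is to add cycloheximide so that new Can1 cannot pass for returning Can1. But that drug stops detectable return of the uracil permease Fur4, even in vps37Δ, where failed endosomal sorting otherwise favors recycling. If Can1 behaves similarly, I would manufacture a negative result.

So I will rely on the promoter, starting with 90 minutes in galactose and 20 in glucose. I will record baseline uptake, internalize Can1, and divide the cells into recovery medium with or without 0.1 mg/ml cycloheximide. At 3, 10, 30 and 60 minutes I will take images and calculate uptake as a percentage of baseline. The untreated half answers my question. I cannot count on wild type as a positive control, since it may simply degrade the cargo.

The treated half tells me whether the block extends to Can1, which evidence from Fur4 alone cannot establish. If it does, I gain a tool. A mutant that clears Can1 slowly with arginine but normally with cycloheximide probably recycles more, whereas slowness in the drug would implicate internalization.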